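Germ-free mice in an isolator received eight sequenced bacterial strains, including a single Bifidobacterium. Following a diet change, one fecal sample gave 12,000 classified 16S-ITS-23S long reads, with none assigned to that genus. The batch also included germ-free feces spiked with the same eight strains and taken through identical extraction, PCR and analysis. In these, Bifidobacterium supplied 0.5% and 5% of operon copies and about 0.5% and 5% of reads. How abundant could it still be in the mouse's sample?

The telling detail is that the only Bifidobacterium strain these mice received was recovered in proportion to its input, from the same material and among the same companions. Following the reads from their source shows why this permits the ordinary calculation.

1. Let p be the strain's share of ribosomal operon copies in the sample.

2. To become a counted read, a copy must pass through extraction, amplification, sequencing, filtering and classification. Let r be its success relative to the community as a whole. Each read then has probability p × r of being assigned to the strain.

3. Treat N reads as independent draws, which is reasonable when template molecules greatly outnumber reads. The probability of seeing none is (1 − p × r)^N, or approximately exp(−N × p × r).

4. Set that probability to 0.05. Since −ln(0.05) is about 3, the 95% upper bound is p ≈ 3/(N × r).

5. Establish r. In an uncharacterized community, it can be so close to zero that a genus holding a tenth of the DNA leaves no long reads. Neither deep sequencing nor finding the genus in other animals would then support a ceiling. Laboratories have had mixed results on this point, so check your own workflow with known amounts of the relevant strains. Here the spiked feces do exactly that: observed share divided by input share is 0.5/0.5 and 5/5, giving r ≈ 1.

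6. Substitute the values. The bound becomes the familiar 3/N, and 3/12,000 is 0.00025, or 0.025%.

Report that Bifidobacterium was not detected, with an approximate 95% sampling limit of 0.025% of operon copies, and cite the spiked controls as support. No second assay is needed for this conclusion. A different strain or a changed protocol would require its own recovery measurement.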